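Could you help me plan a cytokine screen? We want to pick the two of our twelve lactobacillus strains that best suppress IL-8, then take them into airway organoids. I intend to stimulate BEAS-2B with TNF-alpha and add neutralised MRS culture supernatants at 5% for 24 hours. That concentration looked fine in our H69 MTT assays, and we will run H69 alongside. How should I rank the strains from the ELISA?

Your 5% was checked in H69, which tolerates about ten times more MRS than BEAS-2B. In the bronchial line, around 3% broth can halve the MTT signal in a day. Injury can change IL-8 release, so a falling ELISA value might only reflect fewer working cells. A 5% broth control would not make that ranking trustworthy.

Start with an MTT plate under your screening conditions, including TNF-alpha. Apply pH-matched sterile MRS and the supernatants at 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%. Score viability as 100 × (treated − blank)/(untreated − blank), with untreated wells receiving the same stimulation but no broth.

Find the highest broth level that retains about 90% viability, and expect that it could be below 1%. My figures are thinly supported, so measure this yourself.

Collect ELISA samples within that range, using a dose acceptable to both lines for the H69 comparison. Set aside supernatants that reduce viability beyond their broth control, then rank the rest by IL-8 relative to matched broth.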